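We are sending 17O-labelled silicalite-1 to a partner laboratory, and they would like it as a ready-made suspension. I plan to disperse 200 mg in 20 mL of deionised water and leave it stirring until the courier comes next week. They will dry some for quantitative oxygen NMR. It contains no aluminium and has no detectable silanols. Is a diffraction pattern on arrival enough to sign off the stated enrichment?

No, and you should ship it dry. Even hydrophobic, apparently silanol-free zeolites exchange framework oxygen with liquid water, because Si–O–Si bonds break and re-form. Diffraction and 29Si NMR can look unchanged throughout. A week's stirring replaces roughly 10–50%, and for silicalite you should expect to lose about a third of the label. That estimate comes from uptake, so yours may differ. Use unlabelled powder for the suspension. If the labelled powder must be wetted, have them dry it and remeasure its short-flip-angle 17O MAS intensity per milligram against a known standard that has stayed dry.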